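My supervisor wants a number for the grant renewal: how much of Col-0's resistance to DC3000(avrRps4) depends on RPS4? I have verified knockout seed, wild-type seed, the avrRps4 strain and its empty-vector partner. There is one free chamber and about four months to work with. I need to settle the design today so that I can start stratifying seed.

Ordinarily I'd pick 22°C to keep heat from weakening immunity, but that also preserves the defenses that stand in for RPS4. SNC1, peculiar to Columbia, supplies some of them. I could get an answer near zero for a gene whose loss means complete susceptibility just two degrees higher.

My main run will therefore be grown and infected at 24°C, where wild type should hold. By 28°C it wouldn't, so I want a probe among the leaves. I'll use four-week-old plants, eight-hour days, 70% humidity and steady light within 90–140 µmol photons/m²/s, infiltrating at 5×10⁴ CFU/mL and plating on days 0, 2 and 4.

For each genotype, protection equals mean log10 empty-vector count minus mean log10 avrRps4 count. The grant's number is Col-0 protection minus knockout protection, quoted with accession and temperature.

This window hasn't appeared consistently in other labs, so I'll check it by following with a 22°C run and an independent 24°C repeat. One null result won't persuade me that RPS4 is always replaceable.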